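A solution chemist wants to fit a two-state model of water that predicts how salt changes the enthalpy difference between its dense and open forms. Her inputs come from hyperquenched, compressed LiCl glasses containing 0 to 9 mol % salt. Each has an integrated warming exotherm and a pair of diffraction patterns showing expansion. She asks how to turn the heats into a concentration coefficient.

Such exotherms arise when a glass releases enthalpy stored under pressure. It can convert into a second amorphous state, or it can gain mobility and relax within one state. Both routes shift the halo, at almost the same temperature, but only conversion belongs in her model. Fitting every heat could therefore corrupt the coefficient.

The test follows from the difference. Two states should each soften at their own temperature, whereas one relaxing glass should soften at about the same temperature twice.

She should therefore pressure-anneal each sample to expose its glass transition, scan just past the exotherm without crystallizing, anneal near 128 K for 30 minutes, cool and rescan. At 30 K/min, conversion predicts a first-scan transition near 120 K. Relaxation predicts one large step near 140 K both times, as in concentrated LiCl. Because a converted sample may also show that step on rescanning, the first scan decides.

She should fit only compositions that retain the lower transition, cross-checked for coexisting halos at 2 K intervals. Published cutoffs conflict, so she must establish her own.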